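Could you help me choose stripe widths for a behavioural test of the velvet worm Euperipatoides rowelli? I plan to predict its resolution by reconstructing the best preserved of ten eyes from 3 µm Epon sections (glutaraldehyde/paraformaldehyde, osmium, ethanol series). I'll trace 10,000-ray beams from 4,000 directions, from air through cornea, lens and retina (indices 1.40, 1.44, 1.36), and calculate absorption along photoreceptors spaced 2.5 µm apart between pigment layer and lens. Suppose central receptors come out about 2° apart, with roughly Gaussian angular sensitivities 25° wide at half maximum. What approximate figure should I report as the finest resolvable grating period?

An eye's resolution is limited both by receptor spacing and by how widely each receptor collects light, and the coarser limit wins. Spacing of 2° could sample a 4° period, but sensitivities 25° wide overlap so heavily that such a grating would blur to uniform grey. For a Gaussian sensitivity, the fraction of contrast retained is exp[−3.56 × (width/period)²], giving roughly 40% at a 50° period, 25% at 40° and only 3% at 25°, the conventional cutoff.

Report a finest period of about 25°, meaning individual stripes about 12.5° wide. The animals may need more contrast than survives there, so test periods from roughly 15° to 90°.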